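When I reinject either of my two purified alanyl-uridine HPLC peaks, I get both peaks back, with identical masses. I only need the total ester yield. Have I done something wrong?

No, this is what you should expect. Your peaks are almost certainly the 2' and 3' esters, and the alanyl group migrates between those neighbouring hydroxyls so readily in water that either purified fraction returns to a mixture.

For total ester yield, add the two peak areas and divide by the total area of all uridine-containing peaks, including unreacted uridine and any diester. They absorb essentially equally at 260 nm, so you don't need separate calibrations or purified isomers.

Migration leaves that total unchanged, but hydrolysis lowers it, so keep samples cold at about pH 3 and inject them promptly.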